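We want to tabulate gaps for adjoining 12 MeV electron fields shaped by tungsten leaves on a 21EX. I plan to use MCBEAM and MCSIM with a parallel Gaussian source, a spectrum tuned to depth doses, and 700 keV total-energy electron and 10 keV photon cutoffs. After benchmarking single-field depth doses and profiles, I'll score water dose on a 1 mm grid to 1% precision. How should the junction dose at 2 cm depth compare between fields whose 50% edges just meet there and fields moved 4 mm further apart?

An electron passing the leaf edge scatters in air and then repeatedly in water, so by 2 cm depth the field edge is blurred, with an 80–20% penumbra of roughly 10–15 mm. It still has about 8 MeV there. Transport stops only at about 190 keV kinetic energy, when its remaining range is roughly 0.4 mm, too short to distort the junction.

Could the simulation nevertheless misrepresent hot and cold spots? Each electron travels independently of the other field, so the junction dose is simply the sum of two single-field profiles. Any junction error must therefore come from those profiles or their placement. Benchmarking the penumbrae constrains this, including errors from the simplified source. A residual 0.5 mm mismatch per edge would shift the sum by roughly 5%, well below the effect sought, and a 1 mm grid resolves these gradients adequately.

Where the 50% edges meet at 2 cm depth, the junction should receive about 100% of the single-field central dose. Moving the fields 4 mm apart puts the midpoint 2 mm outside each edge. At roughly 4–6 percentage points per millimetre, each field contributes about 38–42%. The junction should therefore become a real cold spot of roughly 75–85%, about 20% lower and easily resolved at 1% precision.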